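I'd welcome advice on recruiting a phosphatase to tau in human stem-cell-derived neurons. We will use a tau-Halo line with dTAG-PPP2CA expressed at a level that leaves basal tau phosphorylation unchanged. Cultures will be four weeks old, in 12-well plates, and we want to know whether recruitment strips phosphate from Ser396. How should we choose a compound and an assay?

Most people would ask whether extra phosphatase acts by itself, but your unchanged baseline answers that. I'd focus on having to grip the substrate chemically, because doing so can alter its abundance whether or not any catalysis follows.

A Halo bridge will normally be a covalent chloroalkane. If it depleted tau, choosing by phospho-signal alone would favour the most depleting compound. That is only a possibility for tau, but PhosTAC7 and HDPIC do reduce Halo-tagged TFEB, a transcription factor, without detectably dephosphorylating it, for uncertain reasons. The same phosphatase works rapidly on TFEB through a non-covalent bridge, so the linkage must be tested target by target.

Use a blot that reports phospho-Ser396, total tau and a loading control. Titrate a Halo bridge in neurons with matched active PPP2CA, inactive H118Q or dTAG alone. Keep it only if phospho-to-total tau falls specifically with compound and active enzyme. If tau just disappears, rebuild with bromoTAG and repeat using BDPIC, initially at 100 nM for two hours.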